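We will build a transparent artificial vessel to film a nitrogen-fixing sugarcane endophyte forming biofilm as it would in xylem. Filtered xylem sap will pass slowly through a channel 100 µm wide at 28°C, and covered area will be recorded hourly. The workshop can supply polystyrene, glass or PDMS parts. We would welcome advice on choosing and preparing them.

The design reproduces the size, flow and contents of a vessel, but none of the candidate materials reproduces its lining. Settling cells encounter only the outermost layer of a device, so an otherwise faithful replica can fail at the point of contact. In sap, a xylem bacterium can leave bare glass mostly empty despite making abundant biofilm in rich medium, probably for want of a cellulose-rich wall. Whether your endophyte does so is unknown, but your films could make it seem a much weaker colonizer than it is.

I recommend glass and PDMS, lined with carboxymethyl cellulose–dopamine to imitate that wall. Both accept the coating, whereas polystyrene is untested. Fill the channel with conjugate at 20 mg/mL containing 20 µL of 1 M NaOH per mL, keep it overnight at 37°C, and flush three times. Treat flat offcuts alongside it, and look for water contact angles near 15° on glass and 46° on PDMS. Before the main filming, compare lined and unlined channels in sap at the same flow, with cell-free controls, and adopt the lining if it raises coverage.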